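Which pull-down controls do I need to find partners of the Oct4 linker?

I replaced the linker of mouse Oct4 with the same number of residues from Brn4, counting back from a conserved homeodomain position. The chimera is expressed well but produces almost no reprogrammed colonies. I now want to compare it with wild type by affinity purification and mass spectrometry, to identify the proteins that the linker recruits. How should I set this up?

**Best answer**

First mark the complete basic cluster at the start of the homeodomain in each parent, and align the two clusters by both ends, allowing a gap within the shorter. If Brn4's run of arginines and lysines is longer, counting backward has carried its beginning into your chimera. You would then have changed a DNA-binding element along with the linker, and partners lost through altered chromatin binding could masquerade as linker partners.

If that happened, rebuild the bait. Take Brn4 from just after the last structurally equivalent residue of the upstream domain to just before its cluster. Continue with Oct4's entire cluster, whatever total length results, and check both joins for stray residues.

Repeat the colony assay with wild type and both chimeras at comparable protein levels. A single extra arginine may separate reduced activity from none, although support for that is limited to one pair of paralogs.

Then do the pull-downs with wild type, both chimeras and a tag-only control. Follow up partners that both chimeras lose. Those lost only by the original point to its junction.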